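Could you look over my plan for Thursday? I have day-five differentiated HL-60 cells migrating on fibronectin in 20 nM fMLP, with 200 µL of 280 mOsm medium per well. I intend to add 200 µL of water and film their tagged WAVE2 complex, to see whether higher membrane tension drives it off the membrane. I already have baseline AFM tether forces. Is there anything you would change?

Establish the dose first. Your addition gives 140 mOsm, where these cells can hold their tether force and polarity, so unchanged WAVE2 would tell you little.

Try 200, 400 and 600 µL of water in separate wells, always containing 20 nM fMLP. Pull tethers from the same cells beforehand and five minutes later, then film using the smallest addition that consistently increases force. Expect to need as much as 600 µL, giving 70 mOsm and collapsed fronts. Experience differs between labs, so let your paired measurements decide.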